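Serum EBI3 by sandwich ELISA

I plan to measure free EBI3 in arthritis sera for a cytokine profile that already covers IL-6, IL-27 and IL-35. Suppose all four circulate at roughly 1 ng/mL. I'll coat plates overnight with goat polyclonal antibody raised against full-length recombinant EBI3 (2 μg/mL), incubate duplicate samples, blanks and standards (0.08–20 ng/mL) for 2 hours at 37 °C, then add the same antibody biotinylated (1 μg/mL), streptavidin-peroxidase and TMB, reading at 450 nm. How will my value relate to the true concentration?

My colour signal will come from anything that links the coated goat antibody to its biotinylated counterpart. Free EBI3 can do that, but EBI3 is also a subunit of both IL-27, with p28, and IL-35, with p35. A polyclonal against the whole protein should recognise surfaces that remain exposed in those dimers, so nothing here selects for the free form.

How much would that add? EBI3 makes up roughly half of each dimer's mass, so 1 ng/mL of each supplies about 1 ng/mL of bound EBI3 altogether. Masked epitopes may lower its response, but would have to abolish nearly all of it for me to ignore it. With no free EBI3 at all, I could still read up to about 1 ng/mL. Direct recognition of IL-6 is unlikely, since it is structurally unrelated to EBI3.

I also wonder about rheumatoid factor and heterophilic antibodies, which can bridge goat IgG without any antigen. In arthritis sera this could rival the real signal in some patients, and buffer blanks wouldn't reveal it. I would add excess nonimmune goat IgG and check wells coated with irrelevant goat IgG.

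I therefore expect an overestimate, roughly 1.5–2 ng/mL for a true 1 ng/mL, and possibly more with antibody interference. I would report it as total immunoreactive EBI3. To measure the free form, I would need a validated free-specific antibody or prior depletion through p28 and p35, checked with purified IL-27 and IL-35 spikes.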